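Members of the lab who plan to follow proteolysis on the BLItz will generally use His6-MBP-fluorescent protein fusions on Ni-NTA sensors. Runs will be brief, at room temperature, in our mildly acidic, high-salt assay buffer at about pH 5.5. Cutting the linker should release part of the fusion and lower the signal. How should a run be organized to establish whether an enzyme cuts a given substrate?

Use the complete procedure below, shaking at 2200 rpm.

1. Coat the sensor with 14 µM purified substrate for 60 seconds in a 4 µL drop, so that every run starts alike.
2. Give it 60 seconds in a 250 µL tube of buffer. Expect a moderate decline, but never use it as background, because it overstates drift during the reaction.
3. Give it 30 seconds in a 4 µL drop of reaction buffer, where the decline stops. Neither wash should be skipped, as the drop and the preceding washing are both possible reasons.
4. If the reaction contains DMSO, add a wash at that concentration, so that a solvent change does not coincide with enzyme addition.
5. Move to a 4 µL drop of enzyme, which keeps the conditions under which the trace settled.
6. Repeat everything with buffer alone and with inactive or fully inhibited enzyme. Substrate that washes off looks just like cleavage, and these controls show how much is leaving.
7. Compare the reaction steps. Record the substrate as cleaved when its signal falls clearly and the controls remain nearly flat.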